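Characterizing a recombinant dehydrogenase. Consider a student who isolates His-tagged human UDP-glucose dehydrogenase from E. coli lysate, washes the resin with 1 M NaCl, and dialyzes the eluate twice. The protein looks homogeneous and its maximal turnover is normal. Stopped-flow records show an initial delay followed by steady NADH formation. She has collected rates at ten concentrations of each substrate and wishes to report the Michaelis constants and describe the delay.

A quick analysis would call the delay intrinsic and overestimate both constants, perhaps twofold for UDP-glucose and tenfold or more for NAD+. Most subunits contain UDP-4-keto-xylose, a bacterial metabolite that stabilizes the inactive hexamer. It withstands high salt, dialysis and gel filtration, and escapes notice because gels and maximal turnover look normal.

The remedy is applied while the protein is on the affinity column. After the usual washes, pass through 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the nucleotide peak at 260 nm has cleared. Twenty column volumes is a starting guess. Omit glycerol, which complexes borate and lowers the pH. The procedure is established for cobalt resin, so with Ni-NTA, check the washes for lost protein. Elute with 300 mM imidazole and dialyze.

To verify removal, scan protein at about 7 mg/mL, boil for one minute, cool, centrifuge and scan the supernatant. With 1 cm absorbances, divide nucleotide (supernatant A262/9,820) by subunits ([original A280 − supernatant A280]/50,600). Repeat the kinetics once this ratio approaches zero and the delay is absent.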